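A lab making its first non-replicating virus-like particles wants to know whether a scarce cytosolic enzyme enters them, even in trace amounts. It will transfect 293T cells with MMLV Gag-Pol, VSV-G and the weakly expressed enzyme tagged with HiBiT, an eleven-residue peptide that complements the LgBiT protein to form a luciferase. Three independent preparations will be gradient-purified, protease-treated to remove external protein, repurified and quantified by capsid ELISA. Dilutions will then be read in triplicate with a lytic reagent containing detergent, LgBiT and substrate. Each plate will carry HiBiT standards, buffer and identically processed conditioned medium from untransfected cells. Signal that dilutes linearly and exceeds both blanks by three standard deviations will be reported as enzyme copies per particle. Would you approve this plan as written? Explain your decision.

Let's see how large a real signal might be. A 100 nm particle encloses about half an attolitre, so an enzyme at 10 nM in the cytosol would passively enter roughly one particle in 300. A billion particles would then hold about five attomoles, which HiBiT can plausibly detect. Sensitivity looks adequate, so what else could give that much light?

Free enzyme stuck to the outside should be removed by the protease. Protease carried into the assay could damage LgBiT, but repurification reduces that risk, and it would lower the signal. Neither is a good route to a false positive.

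The particles themselves worry me more. At around two thousand Gag molecules each, that well holds three picomoles of capsid, nearly a million times the enzyme. LgBiT is an incomplete luciferase with slight activity of its own, and it can be complemented by peptides that bind far more weakly than HiBiT. Detergent exposes it to everything inside the particle. If some viral component activated it with a millionth of HiBiT's effectiveness, that would rival our expected signal. I don't know that MMLV does this, but neither blank contains viral protein, so neither could tell us. Would the dilution test catch it? No, because weak binding far below saturation is linear too. It would also survive the protease treatment and repeat in all three preparations.

Could real tag be in the wrong container? VSV-G promotes vesicle shedding, and those vesicles can enclose cytosol, protect it from protease and overlap with retroviral particles on a gradient. At similar size, one vesicle per ten particles could carry a tenth as much passive cargo, or more if Gag crowds cytosol out. Untransfected medium misses this as well.

So I'm confident the plan shouldn't be approved as written. I would make particles with untagged enzyme, read them at matched capsid concentrations and use them to set the detection threshold. I would also process an equal volume of medium from cells given tagged enzyme and VSV-G without Gag-Pol. Report copies per particle only for signal clearly exceeding both backgrounds.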